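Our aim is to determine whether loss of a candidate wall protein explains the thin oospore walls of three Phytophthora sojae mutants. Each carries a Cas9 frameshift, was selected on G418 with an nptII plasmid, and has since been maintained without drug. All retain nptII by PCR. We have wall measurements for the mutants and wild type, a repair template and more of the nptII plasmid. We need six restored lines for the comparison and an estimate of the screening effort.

First, identify a mutant whose resident nptII is completely silent. Require no growth on 50 μg/ml G418, beside wild-type and resistant controls, and no nptII transcript by RT-PCR, with actin and resistant-line controls. Its protoplasts must regenerate well without drug but give no colonies on G418 without plasmid. Reuse rests on few recipients, so each candidate will be checked.

Rejecting every PCR-positive line would waste usable recipients, because fresh nptII still confers resistance. Accepting a weak grower would yield many untransformed survivors, whose thin walls could be mistaken for failed rescue. Persistent background will prompt a change to oxathiapiprolin selection.

Transform with fresh nptII plasmid and the template, carrying synonymous guide-site changes, and select at the same concentration. Provided the no-plasmid control stays clean, purify through single zoospores, genotype, and compare the restored transcript with wild type during oospore formation.

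Use the first batch to calculate colonies needed as 6 ÷ (fraction correctly edited × fraction of those expressing). Compare walls only in verified, expressing lines. Recovery toward wild-type thickness would support the gene's role.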